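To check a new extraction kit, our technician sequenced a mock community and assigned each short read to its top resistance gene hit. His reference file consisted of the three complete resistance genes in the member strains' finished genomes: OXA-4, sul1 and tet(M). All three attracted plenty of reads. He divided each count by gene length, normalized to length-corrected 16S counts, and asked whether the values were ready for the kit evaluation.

Use the values as he calculated them. Top hits can split a gene when the reference set holds shortened duplicates under other names, as CARD v3.1.4 does with OXA-33 and OXA-140, both contained in OXA-4. That calls for tracing the entries to their full-length allele and confirming it by assembly. His file, however, contains just three complete, unrelated genes, and the finished genomes already establish their identities. No duplicate is present to draw reads away, so there is nothing to merge, and he can compare the abundances directly with the community's expected composition.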